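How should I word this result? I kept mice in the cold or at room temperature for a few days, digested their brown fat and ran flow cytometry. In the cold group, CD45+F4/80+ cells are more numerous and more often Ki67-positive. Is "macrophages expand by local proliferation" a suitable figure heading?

Best answer: Write "increased cycling among F4/80+ myeloid cells", and label the counts likewise. F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat. Single-cell transcripts, though limited to one time point, place proliferation mainly in dendritic cells, so your extra macrophages and extra Ki67 may represent different cells. To check, exclude eosinophils and monocytes, gate CD64+MerTK+ macrophages, and find CD11c+MHCII+ dendritic cells among the remainder. Measure cycling in each. Claim macrophage proliferation only if labelling still rises with the dendritic cells removed.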